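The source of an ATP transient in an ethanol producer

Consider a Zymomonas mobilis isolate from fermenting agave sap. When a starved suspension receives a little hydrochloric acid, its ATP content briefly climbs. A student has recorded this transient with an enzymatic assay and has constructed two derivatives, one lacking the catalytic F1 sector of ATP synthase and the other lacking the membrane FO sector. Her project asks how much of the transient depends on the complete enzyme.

It is tempting to pick the F1 deletion, obtain a flat line and subtract it. Yet that strain, once starved, can also be deficient in substrate-level ATP production, so its silence need not identify the source of the transient. An FO deletion may metabolize normally and still give a smaller acid response. Neither behaviour is well understood or known to be general. The student must therefore examine both derivatives and make each demonstrate that it can produce ATP from glucose.

She first establishes that every wild-type copy of the deleted genes is gone, as this species is polyploid. All strains are grown under the same aeration at about pH 6, to accommodate the mutants' oxygen requirement and acid sensitivity. They then spend roughly three hours at 30 °C in 100 mM potassium phosphate (pH 6.9) with 2 mM magnesium sulfate.

Each batch is resuspended in 10 mM phosphate and divided. One portion receives HCl titrated to lower the pH by 3.5 units, another a mock addition, and the third 5 mM glucose. She reports both ATP per biomass and fold change, because unequal baselines distort ratios. Each response is R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock.

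Interpretation rests on the glucose portion, which neither sequencing nor colony counts can replace. A markedly weak response makes that mutant's flat acid trace inconclusive. A normal response permits the calculation R(wild type) − R(mutant) for acid, a provisional measure of ATP requiring the complete enzyme. Any rise in that mutant is reported without an assigned source. Should both derivatives fail, the contribution cannot be quantified.

Finally, she compares ATP hydrolysis in washed membranes, including wild type exposed to 100 µM DCCD for 30 minutes to inhibit FO. An FO deletion may keep about half the activity, whereas an F1 deletion should keep very little. Hydrolysis does not prove synthesis, however, just as an acid transient does not prove oxidative phosphorylation during growth.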